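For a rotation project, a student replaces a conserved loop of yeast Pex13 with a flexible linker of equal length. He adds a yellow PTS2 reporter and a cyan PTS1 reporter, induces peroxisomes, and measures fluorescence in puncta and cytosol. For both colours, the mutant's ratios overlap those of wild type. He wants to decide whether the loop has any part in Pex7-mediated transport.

Most people would first image more cells, but precision helps little if the signal has stopped responding to transport capacity.

Consider how a punctum forms. Each PTS2 delivery draws on cytosolic Pex7, whose pool obeys

rate of change = synthesis + return − entry − degradation and dilution.

If return fails, the pool shrinks, but reserves and synthesis may still cover the cargo. Fluorescence then stays normal. Five steps follow from this.

1. Since the reserve hides the defect, vary it. Build wild type and mutant with native and reduced Pex7, plus a Pex7 knockout to define failed import. All need both reporters.

2. Since synthesis refills the pool, restrict translation with a tetracycline-responsive riboswitch just before the start codon. Induce all cultures for 16 hours at 30 °C in rich medium containing 2% glycerol, 0.1% oleate and, initially, 250 µM tetracycline.

3. The informative level is low, yet sufficient for a healthy cycle. Try one tenth of native Pex7 and relax repression if wild type fails. Evidence for this target is thin, so calibration is essential. Confirm similar levels in both strains by immunoblotting a single C-terminal epitope shown to preserve function.

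4. At each level, calculate Q = mutant ratio ÷ wild-type ratio, using organelle-to-cytosol fluorescence. A hidden defect predicts that yellow Q drops below one only at low Pex7, while cyan Q stays near one. If both drop, suspect general import damage.

5. Carrier that cannot return should accumulate even at native expression. Clear those lysates at 2,000g, spin at 20,000g, and calculate pellet Pex7 ÷ total Pex7, immunoprecipitating weak samples. Enrichment caused by trapping should disappear on deleting Pex18 and Pex21, which bring Pex7 in, but mostly survive deletion of the PTS1 receptors.

A selective fall in yellow Q shows that the loop is needed when carrier is scarce, although weaker entry could also cause it. Pellet enrichment favours failed return, and protease protection is needed to show that Pex7 is inside.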